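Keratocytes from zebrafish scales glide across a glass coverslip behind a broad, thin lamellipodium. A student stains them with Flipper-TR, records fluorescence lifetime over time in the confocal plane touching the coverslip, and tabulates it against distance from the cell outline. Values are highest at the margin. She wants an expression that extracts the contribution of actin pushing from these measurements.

Start with the membranes contributing to each pixel. Adhered membrane has a baseline lifetime τ₀. Free membrane reads higher by δ, about 0.25 ns in mammalian cells. Let f(d) be the fraction of photons from free membrane at distance d from the outline, and g(d) the actin-driven contribution. Approximately,

τ(d) = τ₀ + δf(d) + g(d).

At the outline, membrane curves upward through the slice, so f is large, typically fading within 1–2 µm. Edge minus interior therefore stays positive even when g is zero.

Arresting actin with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632 removes g but preserves the rim. If shapes match, f is similar in both conditions, giving

g(d) ≈ τ_untreated(d) − τ_arrested(d).

Evaluate this to at least 10 µm where possible. Protrusion should produce a roughly linear decline beyond the distance where the arrested profile flattens. Without matched controls, exclude the outer 2 µm from slope fits.

These sizes need checking in keratocytes. Measure δ by segmenting the upper membrane about 3 µm higher, and check the rim width, since a thin lamellipodium may keep both membranes within the slice.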